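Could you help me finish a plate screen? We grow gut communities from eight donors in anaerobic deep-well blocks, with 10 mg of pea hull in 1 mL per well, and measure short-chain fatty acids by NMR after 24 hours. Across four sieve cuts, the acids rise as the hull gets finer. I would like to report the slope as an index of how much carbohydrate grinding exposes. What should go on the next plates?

Add wells containing inert beads in medium with fermentable sugar, alongside bead-free wells with identical sugar. Without that carbon, the communities would make too little acid to reveal a physical effect. With it, beads can give a modest increase, larger for finer beads, even after a day in 5% glucose. Your slope could therefore reflect more than exposed carbohydrate.

Match washed beads to your four cuts, at several loads from 0 to 250 mg per well. Run them at 5% glucose and at a level that approximates the hull's acid yield. Inoculate bead and hull wells at 1% from the same donors' overnight cultures, and keep them anaerobic at 37°C for 24 hours.

Fit total acids ~ bead size + bead mass + (1 | donor). Compare the two size trends, only approximately, at similar area, which for spheres is 6 × mass / (density × diameter). Because glass can release alkali, read pH with and without inoculum and include another material.

Those matching and alkali precautions are unvalidated, and laboratories disagree about the bead effect, so establish it in your plates before naming the index.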